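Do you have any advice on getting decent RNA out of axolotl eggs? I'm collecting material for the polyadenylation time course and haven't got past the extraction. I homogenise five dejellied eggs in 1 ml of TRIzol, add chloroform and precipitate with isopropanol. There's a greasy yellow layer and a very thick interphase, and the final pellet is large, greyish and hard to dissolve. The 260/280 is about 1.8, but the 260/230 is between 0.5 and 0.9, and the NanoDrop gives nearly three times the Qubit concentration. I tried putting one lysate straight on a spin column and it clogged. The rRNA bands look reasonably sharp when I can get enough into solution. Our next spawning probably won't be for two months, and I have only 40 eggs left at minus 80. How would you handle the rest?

You're most likely overloading the TRIzol with yolk and lipid, then precipitating pigment and polysaccharide with the RNA. The sharp rRNA bands suggest the RNA itself is fine. Trust the Qubit, since contaminants are probably inflating the NanoDrop reading.

I'd drop to one egg per ml of TRIzol, homogenising straight from frozen. Before adding chloroform, spin at 12,000 g for 10 minutes at 4°C and transfer the liquid between the fat and the dark pellet to a fresh tube. Add 0.2 ml of chloroform, shake, and spin for 15 minutes. Take the aqueous phase, leaving a generous margin above the interphase, and extract it again with an equal volume of chloroform.

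Precipitate with 0.25 ml of isopropanol and 0.25 ml of high-salt solution (0.8 M sodium citrate, 1.2 M NaCl), which keeps much of the polysaccharide dissolved. Wash twice with 75% ethanol, dry briefly and dissolve in 30 to 50 µl of water. Spin out anything insoluble. Alternatively, mix the cleaned aqueous phase with ethanol according to your kit and load a column, which should no longer clog.

If the RNA is still dirty, add LiCl to 2.5 M, leave it at minus 20°C for at least an hour, spin cold at full speed for 20 minutes and wash with 70% ethanol. This works well for mRNA, but recovers small or dilute RNA poorly, so keep the volume low and save the supernatant.

Try the LiCl cleanup on your existing preps first, since that costs no eggs, then test the full method on two single eggs. Look for sharp bands, a 260/230 near 2 and NanoDrop and Qubit readings within about 20%. If purity stays marginal, check for inhibition with an RT-qPCR using serially diluted RNA before sacrificing more material. Use one method for the whole time course, and avoid oligo(dT) selection, which would lose the short-tailed mRNAs you want to follow.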